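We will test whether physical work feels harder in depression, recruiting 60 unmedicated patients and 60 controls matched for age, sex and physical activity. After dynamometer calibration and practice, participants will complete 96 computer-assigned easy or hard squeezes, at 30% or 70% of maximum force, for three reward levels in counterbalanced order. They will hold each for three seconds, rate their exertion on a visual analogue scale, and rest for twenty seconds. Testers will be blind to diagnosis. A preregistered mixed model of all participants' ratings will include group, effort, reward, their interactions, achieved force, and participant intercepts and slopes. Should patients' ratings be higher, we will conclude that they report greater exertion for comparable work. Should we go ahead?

Every rating traces back to a target force, and every target traces back to a measured maximum, so we should start there. Patients might hold back when producing that maximum, making their 70% target a smaller share of their true capacity. That would tend to make the task easier and lower their ratings. It could hide a real difference and would complicate a null result, but it is unlikely to create the higher ratings on which our conclusion depends. If patients are truly weaker, scaling to their own maximum is what makes the work comparable.

From the target we move to the squeeze itself. Patients might overshoot, undershoot or respond less to reward, but achieved force, reward and the group interactions are in the model. Because the computer assigns trials, nobody can avoid hard squeezes and leave us rating a self-selected subset. Including all participants also keeps us from comparing only the most capable patients with ordinary controls.

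Fatigue could build over 96 trials, although three-second holds with twenty-second rests limit it, and counterbalancing keeps it from lining up with a condition. If patients tire faster on the same schedule, that is one way the same work comes to feel harder. Activity matching makes simple deconditioning less likely, and recruiting unmedicated patients removes current drug effects.

Last, the sensation becomes a mark on a scale. Patients might rate any unpleasant experience more highly, and we cannot separate that from a stronger bodily sensation. This would undermine a claim about sensory mechanisms, but our conclusion concerns only what they report. Blinded testers limit any difference in coaching.

We should go ahead as planned. I am fairly confident that higher patient ratings would support the conclusion as worded, since the most plausible remaining bias works against that finding.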